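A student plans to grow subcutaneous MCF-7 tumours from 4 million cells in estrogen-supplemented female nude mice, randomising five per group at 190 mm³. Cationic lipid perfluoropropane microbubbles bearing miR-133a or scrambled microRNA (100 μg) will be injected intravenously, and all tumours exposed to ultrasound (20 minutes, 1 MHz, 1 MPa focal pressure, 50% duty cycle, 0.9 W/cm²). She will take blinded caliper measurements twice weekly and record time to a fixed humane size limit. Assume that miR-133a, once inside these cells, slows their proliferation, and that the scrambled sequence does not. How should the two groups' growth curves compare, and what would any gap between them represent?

If this experiment misled despite a well-behaved scrambled group, the first suspect would be the ultrasound, since no group goes without it. A 1 MPa focus at 50% duty corresponds to roughly 17 W/cm² locally, so the quoted 0.9 W/cm² presumably describes a wider area or the transducer face. Over 20 minutes, heating and cavitation could injure vessels and slow growth. However, both groups receive the same bubbles and exposure, so this cannot by itself create a gap. To hide one, it would have to destroy or arrest most of each tumour. Local injury with continued growth of the surrounding tissue is more likely, although tumour temperature is worth checking when setting up.

A second route to failure is insufficient delivery, which the scrambled control cannot reveal. Sonoporation reaches only some cells, mainly near perfused vessels, and the mimic is degraded and diluted over days. As a rough illustration, halving overall growth for six days buys a three-day delay, about one measurement interval. Patchy delivery would buy less. This limits the size of the effect without reversing it, and it means that overlapping curves would not refute the microRNA's activity unless uptake had been confirmed.

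The miR-133a tumours should therefore grow more slowly after treatment and reach the size limit somewhat later, without being expected to regress because of the microRNA. After a single dose, the gap should be modest and the curves should become roughly parallel on a logarithmic scale, whereas repeated dosing should widen it. The gap would represent the sequence-specific effect of delivered miR-133a in tumours exposed to ultrasound and microbubbles. It would not measure the benefit of the whole procedure over no treatment, or how much ultrasound improved delivery.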